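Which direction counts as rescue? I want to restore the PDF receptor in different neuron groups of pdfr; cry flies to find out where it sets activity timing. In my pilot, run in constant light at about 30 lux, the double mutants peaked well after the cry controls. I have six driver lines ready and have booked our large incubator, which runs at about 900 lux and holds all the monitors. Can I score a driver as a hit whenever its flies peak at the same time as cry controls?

Not yet, because that rule could make all six drivers look like hits. Flies without CRY still see light, and when PDF signaling is also missing, their phase depends on its intensity. The receptor mutant's lag of several hours in dim light can vanish in bright light, with no rescue at all. Your cry controls barely move, so they would give no warning.

Establish the phenotype across intensities first.

1. Set up cry and pdfr; cry flies at roughly 30, 300 and 1,000 lux, with about 30 per genotype at each level. Measure light at the tubes, match temperature and entrainment, and note lamp type and, if possible, irradiance.
2. Collect nine days of constant light, but use the peak of a cosine fitted to each fly's second day. Mutant rhythms fade after four or five cycles.
3. Report rhythmicity and period for every group. Over half the mutants may score arrhythmic across days three to nine, and a period about two hours short adds drift even early on.
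4. Take circular means and calculate ((mutant − control + 12) mod 24) − 12 at each level. Bootstrap flies to test whether the gap changes with intensity. Add intermediate levels if it jumps by nearly twelve hours, where direction is ambiguous.
5. Run the series again, as runs can disagree by two or three hours.

Then screen at an intensity where your unrescued stock reliably differs from cry, with driver-only and transgene-only double mutants alongside. A hit must move away from those controls and toward cry. Retest hits at all three levels before calling them general rescues.

This will tell you where the receptor restores behavioral timing. To say that it resets the clock, you would also need PER amplitude and localization in the fifth small ventral lateral neuron and the CRY-positive dorsal lateral neurons.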